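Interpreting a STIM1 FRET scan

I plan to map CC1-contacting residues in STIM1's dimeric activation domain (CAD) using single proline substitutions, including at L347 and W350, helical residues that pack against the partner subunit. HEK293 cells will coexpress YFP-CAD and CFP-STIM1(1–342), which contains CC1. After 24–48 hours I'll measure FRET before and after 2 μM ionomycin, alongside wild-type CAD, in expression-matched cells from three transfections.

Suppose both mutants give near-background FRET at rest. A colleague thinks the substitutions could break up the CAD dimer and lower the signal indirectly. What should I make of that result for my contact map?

Your FRET signal reports how much YFP-CAD sits close to the CFP on the ER-anchored fragment. That requires CAD to fold, dimerise and present its binding surface to CC1. Failure at any of those steps leaves YFP away from the donor, giving low resting FRET and little change with ionomycin.

Your colleague's alternative is therefore a serious one. Proline removes a backbone hydrogen bond and strains or kinks a helix, typically costing a few kilocalories per mole. At L347 and W350 you would also remove a large hydrophobic side chain that packs against the partner subunit, and each defect occurs twice per dimer. Proline can be tolerated near the start of a helix, but that is little reassurance when the residues have a packing role. The dimer needn't even separate completely, since distorting it could be enough to spoil a CC1 site elsewhere.

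Now imagine that neither residue ever touches CC1. You would still quite plausibly see near-background FRET for both mutants. Matching expression doesn't distinguish the explanations, because YFP can fluoresce normally while attached to damaged CAD. Ionomycin doesn't either, because there is no resting interaction left to release.

I would record both substitutions as disrupting CC1 association, most likely through altered CAD structure, and leave the positions unassigned on your contact map. Try alanine and conservative replacements, bearing in mind that these can also weaken packing, and check each for dimerisation by CAD–CAD FRET or size-exclusion chromatography with light scattering. Retained Orai1 activation would be good evidence of an intact fold, although its loss is ambiguous because this region also contributes to Orai1 engagement. A mutant that stays folded and dimeric but loses CC1 binding becomes a contact candidate, which you could confirm by crosslinking or a compensating CC1 substitution.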